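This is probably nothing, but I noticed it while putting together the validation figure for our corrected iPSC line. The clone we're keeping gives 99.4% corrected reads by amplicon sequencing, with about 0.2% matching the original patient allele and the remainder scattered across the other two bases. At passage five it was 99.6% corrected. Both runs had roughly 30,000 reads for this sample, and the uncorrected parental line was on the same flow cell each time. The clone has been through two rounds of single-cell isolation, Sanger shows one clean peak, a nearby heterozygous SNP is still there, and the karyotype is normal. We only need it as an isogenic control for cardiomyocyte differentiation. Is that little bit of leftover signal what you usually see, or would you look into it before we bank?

Yes, that's normal background, and I'd go ahead and bank the clone.

The patient base is at 0.2%, and the other two bases average about 0.2% each, so it appears no more often than bases that were never in your cells. That is what PCR and sequencing error look like. A few misassigned reads from the parental line could contribute too. The shift from 99.6% to 99.4% is ordinary variation between runs, and the two rounds of cloning and retained heterozygous SNP argue against a mixed population or loss of one allele.

To finish up, I would do the following:

- Freeze a master bank at the earliest passage you have, with the usual mycoplasma, STR identity and pluripotency checks.
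- Bank the parental line at a similar passage, so that time in culture doesn't confound your cardiomyocyte comparison.
- Plot all four bases at the edited position in the figure, so readers can see the patient allele sitting at background.

For the legend, you could write, "The corrected base accounted for 99.4% of approximately 30,000 reads, with the patient allele (0.2%) at a frequency comparable to the other two bases." There's no need to resequence or subclone again.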